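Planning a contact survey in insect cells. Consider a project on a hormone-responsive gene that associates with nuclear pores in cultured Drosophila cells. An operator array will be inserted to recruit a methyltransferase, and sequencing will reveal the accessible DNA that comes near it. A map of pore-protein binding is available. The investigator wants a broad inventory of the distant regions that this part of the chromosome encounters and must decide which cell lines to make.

Most people would make one line, with the array hard against the gene, and accept strong local methylation as proof of success. In budding yeast, that approach gives short lists. Viewpoints within about 3 kb of a pore attachment register several-fold to over tenfold fewer distant contacts than those about 6–9 kb away, although local counts are similar.

Make two lines at the same anchor, one with a close array and one with an offset array, checking the binding map on both sides. Match induction, sequencing depth and no-array controls, and count local and distant contacts separately.

Is the offset sure to help? No. It can be relied on at budding yeast pore sites with LacI-M.CviPI and 256 LacO repeats, but the effect is not established in flies, where 6–9 kb is only a distance worth trying. The paired lines supply the test. If the offset line reproducibly gives more distant contacts with comparable local counts, adopt it for the inventory and credit its contacts to the offset position instead of the gene.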